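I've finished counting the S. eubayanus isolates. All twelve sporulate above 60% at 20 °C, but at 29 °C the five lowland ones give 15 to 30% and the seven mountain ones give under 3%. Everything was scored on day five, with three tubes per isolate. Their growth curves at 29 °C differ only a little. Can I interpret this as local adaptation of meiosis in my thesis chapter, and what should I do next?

You can call it consistent with local adaptation, but what you've shown is that sporulation is more heat tolerant in the lowland isolates under your culture conditions. The similar growth curves argue against general heat sickness, although they don't separate meiosis itself from respiration, meiotic entry or spore formation.

The main alternative is shared ancestry. S. eubayanus has strong population structure, and if your groups are two clades, you effectively have one comparison. Adaptation also implies an advantage at home, and so far the mountain isolates show none.

I'd first map the phenotype onto a phylogeny and get temperature records for the collection sites. Then sporulate all twelve at about 10, 15, 20, 25 and 29 °C, scoring on days two, five and ten to distinguish delay from failure. Mountain isolates doing better in the cold would strengthen your case considerably. Treat isolates as the replicates, averaging their tubes.

Include acetate plates at 20 and 29 °C too, since related yeasts can sporulate far better on agar than in liquid near their upper limit. That may not hold for S. eubayanus, but check whether the gap persists on plates before calling 29 °C too hot for the mountain isolates.

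At 29 °C, add a glycerol or acetate growth test for respiration and DAPI staining to see whether the nuclei divide. Dissect about 20 tetrads per lowland isolate from both 20 and 29 °C, since extra asci only help if their spores live.

If time is short, the result already merits a place in the chapter as "habitat-associated variation in the thermal sensitivity of sporulation", with local adaptation as the hypothesis in your discussion.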